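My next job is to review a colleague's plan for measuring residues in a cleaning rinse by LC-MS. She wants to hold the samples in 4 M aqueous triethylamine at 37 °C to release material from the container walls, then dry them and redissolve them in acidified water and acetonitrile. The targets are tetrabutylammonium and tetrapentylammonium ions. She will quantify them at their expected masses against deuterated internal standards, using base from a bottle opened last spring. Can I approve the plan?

The warm, concentrated triethylamine makes me pause, because peptides treated this way gain 26.016 Da from trace acetaldehyde in the reagent. Drying doesn't remove that adduct, and a method watching only the original mass would miss the converted material.

That reaction needs a group that can condense with an aldehyde, such as a peptide's free N-terminal amine. Her targets are quaternary ammonium ions with plain alkyl chains. They have no N–H bond, no available lone pair on nitrogen, and no other aldehyde-reactive group. The same goes for the internal standards. Whatever aldehyde the bottle holds, they can't form this adduct, so I need no search for shifted masses, no control in a different base and no n-propylamine pretreatment.

That leaves the ordinary work of a quantitative assay.

First, she should add a fixed amount of each internal standard before the incubation, so that it shares any later handling losses.

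Second, she should take a reagent blank and a rinse spiked with known amounts through the whole procedure in the same kind of container. These will show background and recovery.

Third, she should dry the samples thoroughly, since leftover triethylamine can suppress positive-ion electrospray, and redissolve them all in the same volume.

Fourth, she should prepare calibration standards covering the expected range and plot the ratio of analyte area to internal standard area against concentration. Both targets carry a permanent charge, so she should monitor the intact cations without adding a proton to their masses.

Fifth, she should confirm each peak by retention time and a fragment ion, and inject a solvent blank after the highest standard to check for carryover.

Finally, she can read the concentrations from the calibration lines and correct for any change in volume. I will approve the plan with these routine checks and let her use the triethylamine as it is.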